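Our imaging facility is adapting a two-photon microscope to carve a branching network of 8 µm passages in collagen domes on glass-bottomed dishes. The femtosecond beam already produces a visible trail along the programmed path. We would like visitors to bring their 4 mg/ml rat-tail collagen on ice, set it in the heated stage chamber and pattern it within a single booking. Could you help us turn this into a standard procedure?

Have visitors set their domes a day ahead and keep them under buffer for about 24 hours. Your microscope opens passages by making bubbles, and collagen that has just gelled on the stage will close as they collapse, whatever pattern you draw.

Calibrate and write in the day-old domes. Wait out the gas, which may linger for two hours, before confirming open branches with confocal reflectance and 0.5 µm beads. The shortest adequate wait is not established, so offer quicker service only after younger domes reliably pass those same checks.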